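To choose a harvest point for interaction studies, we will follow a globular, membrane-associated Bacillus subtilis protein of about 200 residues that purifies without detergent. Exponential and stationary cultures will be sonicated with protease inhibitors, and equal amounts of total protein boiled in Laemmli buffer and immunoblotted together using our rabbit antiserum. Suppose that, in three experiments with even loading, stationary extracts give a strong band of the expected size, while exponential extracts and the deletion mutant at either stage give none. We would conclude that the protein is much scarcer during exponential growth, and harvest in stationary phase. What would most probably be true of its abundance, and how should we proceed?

Is the band really the protein? It has the expected size and disappears in the deletion mutant, including in stationary phase. That makes a cross-reacting stationary protein very unlikely. Three experiments with even loading also argue against a chance loading error.

Could the protein be present in exponential cells but lost during extraction? Membrane association raises that possibility, since its partitioning might change with growth stage. But these are sonicated extracts compared by total protein, with no membrane removal described. Even a brief clearing spin leaves most small membrane fragments in suspension. Exponential Bacillus cells are also generally easy to break, so poor lysis is an unlikely explanation.

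Might boiling hide it? Very hydrophobic proteins with several membrane spans can aggregate when heated in SDS and fail to enter the gel. This one is globular and purifies without detergent. I expect it to denature normally, and the stationary band shows that it survives this treatment. Its size is also comfortable for ordinary gels and transfer.

What about destruction after lysis? Inhibitors are present, and Bacillus makes most of its secreted proteases as growth ends. That artifact would tend to weaken the stationary signal, which is the opposite of the pattern here.

Could a modification mask it from the antibody? That would matter more with a single epitope. A rabbit antiserum normally recognizes several, and denaturation removes noncovalent partners. Complete masking at only one stage seems remote.

Does a blank lane mean there is none at all? No, it means the amount is below detection, so I would not attach an exact fold change. Your conclusion claims only that it is much scarcer.

That reading is very probably right. The protein should be far less abundant, relative to total protein, during exponential growth. Go ahead and harvest in stationary phase, at the point that gave the strong band.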